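A total understates a response whenever some of its components stand still or run the other way.

Components that stand still dilute. Enzyme therapy in Fabry mice removes certain forms of a fatty substance from the kidney and leaves others nearly intact, so summing them makes a better treatment look much like a worse one.

Components that run the other way subtract. A neuron under oscillating electrical stimulation may fire at both the crest and the trough of the wave. Averaging these opposed timings yields a score suggesting that it ignores the stimulus.

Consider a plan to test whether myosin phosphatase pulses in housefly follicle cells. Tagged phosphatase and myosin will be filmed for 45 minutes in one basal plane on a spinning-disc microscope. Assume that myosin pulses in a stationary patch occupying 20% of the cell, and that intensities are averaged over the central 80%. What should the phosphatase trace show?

This mask admits both errors. Unchanging surroundings would dilute the patch as the resistant lipid does, and depleted ones would oppose it as trough opposes crest. With even depletion, about 6% of the local amplitude would survive, easily mistaken for none.

In Drosophila, phosphatase is drawn toward the myosin patch from an almost constant basal pool. A flat trace is therefore plausible in the housefly, though not assured. To find out, fix a small square on the time-averaged myosin patch and compare its phosphatase signal with the whole-cell mean. Oscillation in both would point to net recruitment, and oscillation in the square alone to redistribution.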